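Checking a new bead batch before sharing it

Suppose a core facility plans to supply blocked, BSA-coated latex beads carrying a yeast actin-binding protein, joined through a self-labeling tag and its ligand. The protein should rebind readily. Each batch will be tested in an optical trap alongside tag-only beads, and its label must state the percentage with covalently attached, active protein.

One binding event does not prove covalent attachment. With an ezrin fusion on BSA-coated silica, beads can bind once without ligand, at an unknown frequency. Treat that as a risk for latex, and one that tag-only beads cannot detect. Process ligand-free beads identically with the entire fusion, and watch both sets for about ten rebinding intervals after any first event. If controls keep binding, revisit washing or blocking. If they bind once while coupled beads repeat, label batches by repeat binders, listing singles separately because this cutoff is not validated.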